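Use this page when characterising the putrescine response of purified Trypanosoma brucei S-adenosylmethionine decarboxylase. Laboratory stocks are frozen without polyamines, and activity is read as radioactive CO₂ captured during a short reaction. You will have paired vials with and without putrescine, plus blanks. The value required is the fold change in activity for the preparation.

1. Split the enzyme between 4 mM putrescine and buffer alone. Withhold substrate so that nothing reacts yet.
2. Leave both tubes capped at 37°C for two hours. Even millimolar putrescine seems to act slowly, so assaying immediately risks understating its effect. Basal activity is reportedly unaffected.
3. Add warm substrate, keeping putrescine constant to sustain activation. Seal, quench while linear, and divide the blank-corrected stimulated rate by the control rate.
4. For new preparations, try waits from zero to three hours, because the timing is only a working recommendation. Stimulated activity should level off while the control holds steady.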